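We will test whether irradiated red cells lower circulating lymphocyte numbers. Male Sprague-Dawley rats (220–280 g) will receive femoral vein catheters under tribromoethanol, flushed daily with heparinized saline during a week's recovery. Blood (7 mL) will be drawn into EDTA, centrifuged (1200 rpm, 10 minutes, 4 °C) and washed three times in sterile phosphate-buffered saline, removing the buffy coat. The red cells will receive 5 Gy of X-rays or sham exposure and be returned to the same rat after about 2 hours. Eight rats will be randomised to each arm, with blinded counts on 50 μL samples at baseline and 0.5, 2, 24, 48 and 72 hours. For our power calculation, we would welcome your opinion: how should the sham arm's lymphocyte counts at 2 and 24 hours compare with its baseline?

Let's follow the blood through each step. EDTA is largely washed away, while cold saline and gentle spins should cause little haemolysis. We would need substantial cell damage or contamination for reinfusion itself to depress lymphocytes for long, and neither is likely. A week's recovery also limits the effects of surgery and anaesthesia.

Now we size the draw. At roughly 64 mL/kg, our rats contain 14–18 mL of blood, so 7 mL is about 40–50% of it. With no replacement described for two hours, we have produced severe haemorrhage, probably shock, and some rats may die. The resulting corticosterone surge drives lymphocytes out of circulation and promotes their apoptosis.

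We also discard the plasma and buffy coat. Tissue reserves can replace the lost lymphocytes, but their removal adds to the early fall, and red cells alone restore only about half the volume.

We should therefore expect sham counts well below baseline at 2 hours, perhaps by half as a rough estimate, and probably still depressed, though recovering, at 24 hours. This could mask an irradiation effect, so we cannot base power on a stable sham arm. We should draw about 1–1.5 mL with fluid replacement, or exchange simultaneously with compatible donor blood, then estimate variance from a sham pilot.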